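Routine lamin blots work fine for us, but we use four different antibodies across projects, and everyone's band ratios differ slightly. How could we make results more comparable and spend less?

I'd standardize on one monoclonal for each lamin you actually need and put a shared reference lysate on every gel. Nothing sounds wrong with your blots. Antibodies see different epitopes, so slightly different ratios are expected, and loading and exposure add variation of their own.

Start by checking what the four recognize, since lamin A/C, lamin A only, B1 and B2 antibodies aren't interchangeable. For A to C ratios, you want one epitope shared by both proteins. If the epitope isn't mapped, compare the entire immunogen with both sequences, since the product name won't tell you whether it extends into the tail where they differ. Then have one person compare the overlapping antibodies on replicate strips carrying the same lysate at about 2.5, 5, 10 and 20 µg. Keep the one that is clean, linear and reactive in all your species, with price as the tiebreaker. If people still get different ratios with that antibody and lysate, have them quantify the same image, which separates analysis differences from bench differences.

For the reference, make one large batch from a cell line you all use and freeze single-use aliquots at -80°C. Express each result relative to that lane, using total protein staining to correct loading when comparing abundance. Agree on lysis too, because lamins extract incompletely in mild buffers and can be lost with the pellet. Hot 1 to 2% SDS followed by sonication is dependable. Use the same gel percentage, transfer and background subtraction, and avoid saturated bands, which pull ratios toward one.

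The savings come from buying one larger lot and titrating it. Try two and four times your current dilution, as lamins are abundant and often tolerate it. Incubating in 2 to 3 mL in a sealed pouch stretches it further, and DSHB supernatants are worth a look as a cheap source. Save reused antibody for qualitative checks, since its strength drifts.

Let projects near publication finish with their current antibody, and keep any needed for a specific form such as prelamin A. For the rest, run a few samples with both old and new before switching.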